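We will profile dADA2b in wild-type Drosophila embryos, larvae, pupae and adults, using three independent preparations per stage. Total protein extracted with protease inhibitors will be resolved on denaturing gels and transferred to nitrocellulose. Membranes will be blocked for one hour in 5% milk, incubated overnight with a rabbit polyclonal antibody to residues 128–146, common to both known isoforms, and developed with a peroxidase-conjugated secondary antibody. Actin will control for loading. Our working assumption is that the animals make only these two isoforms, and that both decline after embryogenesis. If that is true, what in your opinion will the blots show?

Let's start with what the antibody sees. Both isoforms contain residues 128–146, and denaturation should expose that stretch equally well in each. The gel separates the proteins from their complex partners and sorts them by size, so we should get one band per isoform. At roughly 60 kDa and 40–50 kDa, the long and short forms should resolve comfortably.

Could something else give us a band? An anti-peptide polyclonal can recognise unrelated proteins, and proteolysis can create fragments, particularly in gut-rich larvae. Inhibitors limit the latter, and a faint extra band would not obscure our prediction unless it ran on top of an isoform. We would check any persistent extra band against dAda2b mutant or knockdown extract before calling it a third form.

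Then we have the comparison between stages. Actin is not a constant fraction of total protein, because larvae and adults contain much more muscle than early embryos. That could exaggerate a decline, or even create a modest one after normalisation. Under our assumption, though, the decline is real, so this affects its measured size more than its direction. A Ponceau stain of the same membrane will let us check loading independently.

So if the assumption holds, we should see two specific bands, both strongest in embryos and both weaker in larvae, pupae and adults, with actin readily visible throughout. They need not be equally intense or fade at the same rate, and the weaker one may drop below detection. We also need not see a steady fall at every later stage, since egg-bearing females can contribute maternal protein to the adult sample. There should be no additional dADA2b-dependent band beyond modified forms or fragments of those two.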